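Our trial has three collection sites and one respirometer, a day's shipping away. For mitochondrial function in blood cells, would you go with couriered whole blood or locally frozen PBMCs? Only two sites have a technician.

I'd courier whole blood from all three sites and isolate centrally. Freezing isn't workable without a technician at the third, and mixing methods would confound site with processing. A day in transit does alter respiration, so standardize it:

- Ship insulated at 18 to 22 °C with a temperature logger, using one anticoagulant and drawing Monday to Thursday.
- Process everything at a fixed delay (± 2 hours), ideally within 24 hours of the draw.
- Deplete granulocytes, record viability and platelet contamination, and randomize within site.

First, compare fresh, shipped and cryopreserved portions from about six donors. Storage can increase digitonin sensitivity, so if you permeabilize, choose a dose that keeps ADP-stimulated and uncoupled rates high and about equal in shipped healthy PBMCs. If shipping adds too much scatter, or arrivals would swamp the respirometer, train someone at the third site and cryopreserve everywhere in 10% DMSO at 1 °C per minute. That also lets you run each participant's visits together.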